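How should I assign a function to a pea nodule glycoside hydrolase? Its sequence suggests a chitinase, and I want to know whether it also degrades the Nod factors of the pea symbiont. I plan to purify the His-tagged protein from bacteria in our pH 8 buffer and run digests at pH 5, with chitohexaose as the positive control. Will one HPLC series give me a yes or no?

It can give you a yes, but a blank trace would settle little. Chitinases that cleave Nod factors can appear inactive on them with that workflow while still cutting oligomers, so chitohexaose cannot validate a negative. Perhaps the acid inhibits, the protein suffers during preparation, or turnover is too slow to see.

The most useful change is to test two preparations from one pellet, each at two pH values. Purify half your way. For the remainder, borrow the conditions that work for the Medicago enzyme MtCHIT5b, which could carry over to pea.

For cells from 400 mL of culture, use 8 mL of 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5, plus 1 mg/mL lysozyme. Sonicate on ice and load onto 0.2 mL of nickel resin. Wash with 16 mL at 20 mM imidazole, then elute with 0.3 mL at 600 mM, adjusted to pH 7.5. Straight away, mix in 0.3 mL of glycerol and 141 µL of 500 mM sodium acetate, pH 4.0, to reach neutrality. Dilute it directly into the assay, and trust stored or dialysed material only after an activity check.

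Set up both preparations at 0.25 µg/mL in pH 5 acetate and, separately, in 25 mM potassium phosphate at pH 7.0. Use 100 µL with 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. Keep your chitohexaose control and add an empty-vector one. After 12 hours at 37 °C, extract into n-butanol, dry, and take up in 1.2 µL DMSO. Run a C18 column in 35% acetonitrile containing 40 mM ammonium acetate, and verify new peaks by mass spectrometry.

Should everything be blank, try extra enzyme, different Nod factors and a proven hydrolase such as MtNFH1 before calling the negative real. Otherwise, use the conditions that show cleavage, staying with your own in a tie.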